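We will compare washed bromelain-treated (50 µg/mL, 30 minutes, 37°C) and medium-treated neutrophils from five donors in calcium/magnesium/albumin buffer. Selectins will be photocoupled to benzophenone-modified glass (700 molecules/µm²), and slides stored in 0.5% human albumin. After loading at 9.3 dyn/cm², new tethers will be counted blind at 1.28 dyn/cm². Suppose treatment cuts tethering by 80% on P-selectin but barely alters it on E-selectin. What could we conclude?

The first consideration is whether the counted tethers are selectin bonds, since neutrophils might also stick to modified glass or albumin. To conceal an 80% loss on E-selectin, such contacts would have to make up most of the events there. That is unlikely at 1.28 dyn/cm², where albumin-coated surfaces capture flowing neutrophils poorly and integrins generally need prior selectin tethering. The P-selectin result also limits the background: on the same surface chemistry, treatment-resistant sticking can account for at most about 20% of control tethers. A selectin-free region or EDTA would measure it directly.

General cell damage or residual enzyme attacking the slide could also reduce tethering. However, washing removes most of the bromelain, and preserved capture on E-selectin argues against a general inability to tether. A dense E-selectin coating could tolerate some ligand loss, so unchanged tethering does not mean that every E-selectin ligand is intact, but this does not undo the functional difference.

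The supported conclusion is that bromelain pretreatment selectively impairs neutrophil tethering to P-selectin while largely sparing tethering to E-selectin at this density and shear. This fits removal of the N-terminal region of PSGL-1, which P-selectin requires, whereas E-selectin can use sialylated, fucosylated glycans elsewhere on PSGL-1 and on other glycoproteins and glycolipids. Establishing that mechanism would take evidence of N-terminal epitope loss and an inactivated-enzyme comparison, and the result alone would not establish reduced recruitment in vivo.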